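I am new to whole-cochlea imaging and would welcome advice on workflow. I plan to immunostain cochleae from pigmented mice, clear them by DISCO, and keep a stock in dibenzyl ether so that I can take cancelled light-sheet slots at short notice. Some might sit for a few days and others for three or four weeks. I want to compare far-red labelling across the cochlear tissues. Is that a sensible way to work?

Far-red images of these cochleae change with storage time. Beyond a week or two in dibenzyl ether, the stria vascularis almost always develops nonspecific fluorescence, in near-infrared too, and it can beat your real staining. My money is on the long bath in that solvent as the culprit. Your older stock could look positive where nothing is labelled, so reserve DISCO for samples you can image within a week. Ethyl cinnamate can keep signal and background steady for several weeks. Build your stock by ethanol dehydration and ethyl cinnamate clearing, and use the oldest samples first.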